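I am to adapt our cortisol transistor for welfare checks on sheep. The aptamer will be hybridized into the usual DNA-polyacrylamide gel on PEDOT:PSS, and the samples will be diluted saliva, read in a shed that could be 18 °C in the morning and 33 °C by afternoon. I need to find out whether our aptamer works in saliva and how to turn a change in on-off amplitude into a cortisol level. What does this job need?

The shed's temperature swing comes first. In phosphate-buffered saline, this kind of sensor can respond in opposite directions at about 20 and 35 °C, and one aptamer gives nothing in between even though it binds in solution. I can't assume that saliva behaves the same, but one bench calibration wouldn't tell me.

I'll record signed responses in both buffer and saliva at about 21, 25 and 35 °C, plus 18, 29 and 33 °C for the shed. My single dose should be near saturation, comfortably above the solution dissociation constant. I need repeatable results with flat vehicle-only and nonspecific DNA controls. If the signal vanishes, I'll check the free aptamer by isothermal titration calorimetry at that temperature before giving up on it. If the sign fades or flips, I can hold the reader at a responsive temperature.

Is that sure to work? No, thermostatting is a reasonable idea that has yet to be demonstrated as a design, so I'd have to verify it with spiked saliva in the shed. I'll run the temperature series first, and build a thermostatted reader, calibrated at its set point, if the sign doesn't hold.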